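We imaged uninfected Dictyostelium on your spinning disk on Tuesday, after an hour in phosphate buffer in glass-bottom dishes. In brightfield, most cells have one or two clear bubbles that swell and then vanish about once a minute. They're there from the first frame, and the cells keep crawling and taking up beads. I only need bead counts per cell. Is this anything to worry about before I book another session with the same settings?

No, those are almost certainly contractile vacuoles, and you can book again with the same settings. Dictyostelium uses them to collect and expel the water that enters by osmosis. They are especially obvious in dilute phosphate buffer, where filling and emptying about once a minute is normal. Their presence from the first frame, along with continued crawling and bead uptake, suggests that your cells are healthy. Light damage would typically show up as cells rounding and slowing as the recording goes on.

The vacuoles are separate from the phagosomes and won't interfere with counting fluorescent beads. If you segment cells automatically in brightfield, fill holes in the masks so that the vacuoles aren't cut out of the cell area. If you also count beads in brightfield, check any doubtful object in the neighbouring frames, since a bead keeps its size while a vacuole swells and collapses.

For the counts themselves, the main thing is to distinguish internalised beads from those stuck to the surface. A z-stack through the whole cell at roughly 0.5 to 1 µm spacing usually helps, and swallowed beads will travel within the cell as it crawls. Keep the bead-to-cell ratio and the time after bead addition the same between dishes, and stick to your one hour in buffer, because several hours of starvation pushes cells into development and reduces phagocytosis. If you have several dishes, stagger the buffer changes so that each gets the same hour.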